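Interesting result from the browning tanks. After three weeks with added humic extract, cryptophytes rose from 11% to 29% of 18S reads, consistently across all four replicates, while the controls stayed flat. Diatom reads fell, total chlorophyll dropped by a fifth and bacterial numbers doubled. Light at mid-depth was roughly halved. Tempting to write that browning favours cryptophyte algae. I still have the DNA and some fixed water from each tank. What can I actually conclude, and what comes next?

You can conclude that humic addition increased the cryptophyte share of 18S reads. The extra reads may not be from algae, since colourless, bacteria-eating cryptophytes can be abundant and would fit your dimmer, bacteria-rich tanks.

Whether cryptophytes grew is also open, because losing diatoms raises everyone else's share. A 2.6-fold rise against a 20% chlorophyll drop makes growth plausible, but shaded cells make more chlorophyll, and 18S copy numbers vary widely.

I would proceed in this order:

1. Count and size cells in the fixed samples, scoring each for chloroplasts and using tanks as replicates. Use Utermöhl settling for Lugol's samples, or epifluorescence for aldehyde-fixed ones, which reveals plastids. Do this soon, as pigment fluorescence fades.
2. Check which cryptophytes increased. Goniomonas and the CRY1 lineage are heterotrophic bacterivores, which could simply be following the doubled bacteria. Even with those removed, reads assigned to photosynthetic genera such as Cryptomonas may come from colourless cells, so rest the algal claim on the counts.
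3. If pigmented cells do not explain the rise, count colourless cryptophytes by CARD-FISH with a general probe such as CryptoB, provided the fixative is suitable and known algae still show plastid fluorescence afterwards. If preservation is poor, use lineage-specific qPCR or ddPCR on the DNA to estimate copies per litre, though this cannot show pigmentation.

Higher biovolume of pigmented cryptophytes than in the controls would justify saying that humic addition favoured cryptophyte algae in these tanks. To identify the mechanism, follow up with shading alone and extract at matched light, since the extract supplies carbon and nutrients as well as colour.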